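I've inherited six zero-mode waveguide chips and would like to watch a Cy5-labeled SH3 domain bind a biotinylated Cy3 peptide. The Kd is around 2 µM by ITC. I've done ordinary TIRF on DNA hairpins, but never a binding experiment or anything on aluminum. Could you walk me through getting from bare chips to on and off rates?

Waveguides suit that Kd, but speed may be limiting, since SH3 complexes often last only milliseconds to tens of milliseconds. Check by stopped flow if possible, and devote one chip to practice.

- Clean with solvent rinses and oxygen plasma, unless already coated. Avoid piranha and KOH, which attack aluminum.
- Passivate the metal with 2% poly(vinylphosphonic acid) for 2 minutes at 90 °C, rinse, and bake for 10 minutes at 80 °C. Coat the glass with PEG-silane containing about 1% biotin-PEG-silane.
- Add 0.1 mg/mL neutravidin, wash, and titrate peptide from 50 pM until 10 to 30% of wells are occupied.
- Image with 532 nm epi-illumination, Trolox and oxygen scavenger near pH 7.5, using 2 to 5 ms frames and 0.25 to 4 µM SH3. Include peptide-free and protein-free controls.
- Keep wells with one donor bleaching step, exclude blinks and bleached frames, and fit a two-state HMM to donor intensity. Avoid FRET cutoffs, since free and stuck SH3 raise the Cy5 signal without lowering the donor, giving false events.
- If binding gives high FRET, you can instead set one threshold per trace on A × (D − D0)², where A and D are corrected acceptor and donor intensities and D0 is that molecule's unbound donor level. Either way, check that a nonbinding Cy3 peptide with labeled SH3 gives essentially no events.

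The off rate is the inverse mean bound time. The on rate is the slope of inverse mean unbound time against concentration, corrected for labeling fraction. Off divided by on should land near 2 µM.

If events last under about three frames, cool the sample, or fall back on stopped flow or NMR line shapes.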